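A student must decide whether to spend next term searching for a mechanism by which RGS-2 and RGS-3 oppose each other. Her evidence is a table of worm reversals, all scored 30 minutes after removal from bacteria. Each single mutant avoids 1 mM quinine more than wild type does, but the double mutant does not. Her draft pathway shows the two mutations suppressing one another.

Question 1: Does the table justify the search?

Answer: No. Singles switch from defective to hypersensitive around 30 minutes off food, but the double needs roughly 45–60. That lag can mimic suppression.

Question 2: What should she do first?

Answer: She should test separate animals of every genotype at 10, 30, 45 and 60 minutes with buffer, 1 mM and 10 mM quinine, subtracting time-matched wild-type fractions. These timings are provisional, so rising curves need extending.

Question 3: What would undermine her pathway?

Answer: Late hypersensitivity in the double would, because the supposedly suppressed phenotype was merely delayed.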